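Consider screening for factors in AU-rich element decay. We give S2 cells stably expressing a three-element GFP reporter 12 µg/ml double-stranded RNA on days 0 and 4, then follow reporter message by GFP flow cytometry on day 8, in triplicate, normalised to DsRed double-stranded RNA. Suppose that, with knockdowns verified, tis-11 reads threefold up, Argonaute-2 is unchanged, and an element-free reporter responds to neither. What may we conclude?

GFP fluorescence reflects how much message is present, how well it is translated and how long the protein lasts. A general change in translation or GFP stability would also move the element-free reporter, and that stays flat. Only an element-specific translational effect remains to be considered.

Such an effect could contribute to the tis-11 signal, but Tis-11 belongs to the tristetraprolin family, which recruits deadenylases, and losing the poly(A) tail both reduces translation and initiates decay. A translational contribution would thus alter how the threefold rise is apportioned without removing the hit. For translation to conceal a role for Argonaute-2, its knockdown would have to raise the message and lower its translation by nearly the same factor, on this reporter alone. That is an unlikely coincidence.

We conclude that Tis-11 is required for full repression through the AU-rich elements, consistent with a role in decay, while Argonaute-2 shows no detectable requirement. We report the effect as a threefold increase in reporter fluorescence.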